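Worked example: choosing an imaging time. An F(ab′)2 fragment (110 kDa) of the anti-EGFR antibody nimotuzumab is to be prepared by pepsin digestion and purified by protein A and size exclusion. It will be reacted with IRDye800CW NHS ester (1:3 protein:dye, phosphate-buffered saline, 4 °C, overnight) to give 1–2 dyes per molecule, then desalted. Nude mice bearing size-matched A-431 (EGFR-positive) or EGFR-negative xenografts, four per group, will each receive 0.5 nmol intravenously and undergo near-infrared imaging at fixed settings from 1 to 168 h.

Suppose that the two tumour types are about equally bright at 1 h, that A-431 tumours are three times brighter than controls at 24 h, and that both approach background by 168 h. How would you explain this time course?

Let's ride along with the fragment. It spends a mild, cold night acquiring one or two dyes. Could that spoil binding? Most molecules would need a damaged binding site, which is unlikely with so few dyes spread over dozens of lysines. It also keeps both arms, which matters because nimotuzumab relies on bivalent attachment to dense EGFR.

An hour after injection, our fragment is mostly still circulating or seeping from leaky vessels, so both tumours look alike. Over the following hours, unbound fragment clears, while fragment in A-431 binds and is internalized, leaving dye that lingers in cells. Could A-431 simply be leakier? That could contribute, but equal early brightness and matched sizes make delivery alone an unlikely explanation for a threefold gap.

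We can therefore read 1 h as blood pool and nonspecific delivery, 24 h as EGFR-dependent retention against falling background, and 168 h as degradation and gradual dye loss with no circulating supply left. Some later signal will be retained breakdown products, which still mark where uptake happened. Of the times described, 24 h is the one to choose.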